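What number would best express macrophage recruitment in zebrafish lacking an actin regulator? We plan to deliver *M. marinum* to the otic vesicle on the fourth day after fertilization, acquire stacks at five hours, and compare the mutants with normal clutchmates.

Recruited cells either enter the vesicle or remain nearby, so recruitment equals the inside excess plus the outside excess over mock injections. At this age macrophages gather outside, so an empty interior cannot imply zero recruitment.

Locate the outside term by imaging infected and mock wild types. If it is substantial, try adding a band covering it, fixed in advance, with each genotype's own mocks subtracted. Because this sum is unvalidated, test other widths. If they disagree, inject on day three and count inside after four hours.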